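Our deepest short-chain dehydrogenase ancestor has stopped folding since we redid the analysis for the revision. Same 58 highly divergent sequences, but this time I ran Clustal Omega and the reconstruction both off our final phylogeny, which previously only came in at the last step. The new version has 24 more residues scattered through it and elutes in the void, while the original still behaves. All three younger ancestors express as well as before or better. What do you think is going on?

Those 24 residues are most likely alignment artefacts from giving Clustal Omega your phylogeny. The guide tree sets the order in which sequences are merged, and in divergent, indel-rich families with rapid early splits, even the correct tree can worsen Clustal's deepest ancestors while improving younger ones. Why is unclear, but it fits your pattern. Scattered insertions could readily disrupt a Rossmann fold and give you aggregate in the void.

First confirm that the root and gap handling were identical between runs, since either can also change the length. If they differed, rerun with only the guide tree changed. Then align the two ancestors and map the extras onto a model of the original. Insertions within helices or strands, drawn from gappy columns, would largely settle it, especially if the new version is longer than most modern members.

I'd let Clustal build its own guide again, and also realign with MAFFT L-INS-i, my first choice for the root, and PRANK, which does tend to benefit from your tree. Check the alignments against structures, and reconstruct from each on your final phylogeny with explicit gap inference. Keep insertions that survive across methods. The direct experimental test is the new ancestor minus those 24 residues. If that still aggregates, look at the substitutions between versions, starting with buried ones.

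I wouldn't spend time optimising expression. If the new alignments support your original, keep it for the revision and report the comparison as a sensitivity analysis, since folding alone doesn't establish historical accuracy.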